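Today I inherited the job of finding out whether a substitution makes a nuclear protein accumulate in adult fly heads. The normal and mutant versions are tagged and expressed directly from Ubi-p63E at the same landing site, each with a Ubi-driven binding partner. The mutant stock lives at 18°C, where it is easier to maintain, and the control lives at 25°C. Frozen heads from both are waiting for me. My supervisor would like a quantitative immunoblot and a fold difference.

I should raise both lines at both temperatures, with matching copy numbers, and compare mutant with control only within a temperature. The frozen heads cannot separate the substitution from the rearing conditions.

My instinct from GAL4/UAS says that cold lowers expression, which would make a stronger mutant band especially convincing. Ubi-p63E can go the other way. MSL1 and MSL2 made together from it at 86Fb can reach higher levels at 18°C, the usual temperature for polytene larvae. That is a slender basis for predicting another protein in heads, so I will treat an increase as a possibility of unknown size.

First, I will collect heads from flies of one sex and comparable age, from several independent rearings. Wild-type heads will go on each gel, and an antibody against the protein itself will show how far we already exceed the native level. I will probe the partner too. Since it shares the promoter, it could rise and stabilize more of my protein.

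Next, I will use twofold serial dilutions to quantify the bands. For each line, R is the signal divided by the loading control at 18°C, over that same quantity at 25°C. If the confidence interval for log R across rearings sits above zero, I have support for an increase in the cold. If R is about one, temperature probably contributes little to any difference between the stocks.

Should we need the cause, I will measure transgene RNA, try an unrelated reporter with this promoter and site, and blot flies lacking the partner transgene.

The fold difference I hand over will come from flies raised side by side. If we later connect it to staining or survival, I will verify the key finding at a common temperature, since a surplus of protein could hide a functional defect.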